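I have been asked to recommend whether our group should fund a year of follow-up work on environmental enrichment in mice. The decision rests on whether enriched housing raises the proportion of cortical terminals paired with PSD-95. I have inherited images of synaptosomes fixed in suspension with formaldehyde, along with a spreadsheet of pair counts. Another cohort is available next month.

These pairs arise from real synapses or from particles meeting afterward. Formaldehyde itself clumps suspensions, however brief, cold and quenched the usual treatment is, so my recommendation must wait.

I will fix new material with the crosslinker EGS at 2–2.5 mM in PBS for 10 minutes, then quench with glycine. Positively charged glass will hold the negative particles without spinning or surface crosslinking. Since unfixed terminals also aggregate, I will limit pelleting and delays, and check premixed, separately dyed aliquots for two-color particles before comparing housing groups.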